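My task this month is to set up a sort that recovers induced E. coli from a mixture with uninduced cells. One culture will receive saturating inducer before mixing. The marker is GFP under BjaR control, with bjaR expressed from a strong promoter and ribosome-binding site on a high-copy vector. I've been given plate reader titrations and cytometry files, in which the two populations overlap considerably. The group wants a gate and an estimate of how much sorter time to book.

I should rebuild the marker with about a hundredfold less BjaR translation before fixing a gate or booking time. Both depend on how far apart the populations sit, and tightening today's gate would only buy purity by discarding wanted cells. This vector probably makes a huge surplus of activator, which can light up untreated cells while dimming treated ones. Trimming it could push the peaks apart from both sides.

First I'll test a bjaR deletion. Dark cells would implicate the activator. Continued fluorescence would send me to the reporter promoter or upstream readthrough.

Assuming they go dark, I'll install BBa_B0033 for bjaR and make a second, weaker version with an inefficient start codon. GFP keeps its strong translation, and the current plasmid serves as my reference.

Next come complete titrations. I'll fit background-corrected fluorescence per optical density as S = b + (a − b)c^h/(EC50^h + c^h), with dose c, floor b, ceiling a, midpoint EC50 and Hill coefficient h. I want to see separately whether the floor drops and the ceiling lifts.

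The winner will have the best S(c)/b at our dose. EC50 will probably climb, so today's saturating dose may need raising to at least EC50 × 19^(1/h), which gives 95% of the response. I'll go no weaker once that becomes impractical or contrast stops improving. We aren't detecting traces, so the sensitizing S107R substitution can wait.

I'll include nonfluorescent cells to make sure a near-zero floor isn't flattering the ratio. If sorting ever turns up start-codon mutants, I'll try to mimic them with a weak ribosome-binding site.

The evidence covers just one strain and a high-copy setting, and bulk averages don't guarantee separation of single cells. I'll therefore run the chosen construct's induced and uninduced cultures separately on the cytometer, draw the gate from those distributions, and calculate the booking from the cells needed, the event rate and the expected fraction inside the gate.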